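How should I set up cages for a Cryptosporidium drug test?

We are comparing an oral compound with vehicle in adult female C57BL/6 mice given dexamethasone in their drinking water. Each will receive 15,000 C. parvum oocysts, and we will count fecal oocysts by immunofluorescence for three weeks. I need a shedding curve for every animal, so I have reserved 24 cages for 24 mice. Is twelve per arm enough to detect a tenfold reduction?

House the mice four to a cage for the whole experiment, and separate them only to collect pellets. Dexamethasone-treated adults kept alone can develop much weaker infections. Expect a little over half to shed detectably, compared with nine in ten or more in fours, and expect counts several times to tens of times lower. Your 24 cages would give independent replicates, but the compound might have very little to reduce.

Then work through the rest of the design.

1. Randomize whole cages to compound or vehicle. Order one shipment, or block by shipment, since gut microbiota vary between lots.

2. Mark the mice. On each sampling day, put each in its own clean beaker for about ten minutes. This gives you individual curves, which matter because cagemates can range from undetectable to fatal infection.

3. Estimate shedding and variance from pilot controls housed in fours. Until then, assume 90–95% will shed.

4. Calculate the sample size for independent mice and multiply by 1 + (m − 1)ρ, where m is mice per cage and ρ is the within-cage correlation. Try several values. If twelve independent mice sufficed, ρ = 0.2 would require 19.2, or five cages per arm.

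5. Average each mouse's counts over time, including mice that never shed. Analyze log(mean + 1) using cage means or a random cage effect.

6. Before judging the compound, confirm that controls shed as often and as heavily as planned. Check some samples, including negatives, by qPCR or flow cytometry. Report housing, deaths and separations.

The cause of the housing effect is unknown, and its size rests on limited evidence that does not cover drug responses. Individual cages are reasonable if your own controls shed reliably in them. If you must use them without that assurance, assume 55–60% will shed, and check power at 40% with much lower counts.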